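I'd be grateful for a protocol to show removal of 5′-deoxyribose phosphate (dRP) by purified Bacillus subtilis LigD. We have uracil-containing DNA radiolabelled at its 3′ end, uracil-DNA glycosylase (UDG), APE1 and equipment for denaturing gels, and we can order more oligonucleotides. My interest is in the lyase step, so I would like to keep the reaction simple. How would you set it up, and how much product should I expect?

The choice that matters most is to let LigD fill the one-nucleotide gap left by UDG and APE1. Although lyase chemistry uses neither metal nor nucleotide, leaving them out prevents filling, and you will see no release from active enzyme. Manganese by itself won't restore it.

1. Treat the duplex with UDG and APE1 to generate the gap and its neighbouring dRP.

2. Identify the template base opposite the gap and choose the nucleotide that pairs with it. For G, take dCTP or CTP. CTP yields more release and encourages sealing. Avoid free dideoxy-CTP, which is poorly incorporated and allows little release.

3. For that template, mix 0.53 nM DNA, 0.64 mM MnCl₂, 10 µM nucleotide and 57 nM LigD. Prepare a matching tube without LigD.

4. Hold both at 30°C for 30 minutes.

5. Transfer them to ice and add freshly prepared NaBH₄ to 100 mM to stabilise the dRP still attached.

6. Resolve the samples by urea-PAGE.

7. Add the sealed product to the unsealed product that has lost dRP. Sealed strands are as long as uncut starting DNA, so count only the increase over the no-LigD lane.

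Expect release of around half to two-thirds. That figure and the need for filling are known for one gapped sequence with UDG and APE1 still present, and aren't established for other sequences.

If your question requires an assay without synthesis, use a pre-filled nick. Anneal two strands side by side on a template with no gap, giving the 3′-labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone turns this into a dangling dRP, which LigD removes without metal or nucleotide, although Mn²⁺ improves release.

With the DNA you already own, begin with manganese plus the complementary nucleotide.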